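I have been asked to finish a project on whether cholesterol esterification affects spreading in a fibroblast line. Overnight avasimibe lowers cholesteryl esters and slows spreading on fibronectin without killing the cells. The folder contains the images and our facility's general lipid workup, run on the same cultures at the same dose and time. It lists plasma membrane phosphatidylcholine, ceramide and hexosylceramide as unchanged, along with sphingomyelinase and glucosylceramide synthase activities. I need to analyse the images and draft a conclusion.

My first thought is that avasimibe can suppress glucosylceramide synthase (GCS) as well as SOAT. In activated human CD4+ T cells, it lowers plasma membrane hexosylceramide and raises ceramide, so depleted esters and healthy cells would not tell me which enzyme mattered. The evidence for that is narrow, and it has to be checked for each cell type, dose and duration.

Here the folder already answers the question. I would look at each culture's hexosylceramide/ceramide ratio after drug, divided by the ratio after vehicle, and worry if it were consistently below one. Neither lipid has moved. Steady ceramide alone would not reassure me, since GCS loss need not raise it, but the product and the enzyme activity are steady too, under exactly the conditions used for imaging.

Had they fallen, I would compare spreading under vehicle, avasimibe, pactimibe and eliglustat, matching the SOAT inhibitors for ester depletion. I would not rely on D-PDMP, which has its own off-target effects. With no GCS block to explain, I can go on with the ordinary analysis.

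First, I will confirm ester depletion and viability for each imaged culture, so that I know the treatment worked.

Second, I will code the image names and outline cells with one fixed threshold, so that my expectations cannot influence the areas.

Third, I will take the median cell area for each condition in each independent experiment and divide treated by vehicle. Cells sharing a dish are not independent replicates.

Fourth, I will average the logarithms of those ratios and report the back-transformed effect with its confidence interval.

If the effect holds, I will write that avasimibe slows spreading, consistent with a role for cholesterol esterification. I will mention the unchanged sphingolipids and GCS activity in one sentence and send the draft on.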